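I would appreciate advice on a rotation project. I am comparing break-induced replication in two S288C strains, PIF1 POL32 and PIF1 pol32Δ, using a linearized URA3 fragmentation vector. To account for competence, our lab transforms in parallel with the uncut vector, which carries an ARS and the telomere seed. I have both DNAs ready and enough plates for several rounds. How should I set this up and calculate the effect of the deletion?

Your lab's usual control is suitable. The known trouble with a seed-bearing circle arises in pif1-m2 cells, which are deficient in nuclear Pif1 and can give no transformants with it. That comparison calls for a seed-free plasmid in every strain. Both of your strains have normal PIF1, and this kind of circle works in wild type and pol32 mutants, so go ahead with the DNAs you have.

1. Split each competent preparation, and transform one portion with 100 ng of linearized vector and another with 100 ng of uncut vector.
2. Plate on medium lacking uracil. Use more of the pol32Δ linear-vector mixture, because Pol32 is important for this repair and colonies should be scarce.
3. Look over the raw control counts as you normally would, then divide every count by its fraction plated.
4. Divide linear-vector colonies by uncut-vector colonies for each strain.
5. Repeat in at least three independent experiments, and report the mutant ratio relative to wild type, with its spread.

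A lower ratio in pol32Δ can be read as reduced break-induced replication.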